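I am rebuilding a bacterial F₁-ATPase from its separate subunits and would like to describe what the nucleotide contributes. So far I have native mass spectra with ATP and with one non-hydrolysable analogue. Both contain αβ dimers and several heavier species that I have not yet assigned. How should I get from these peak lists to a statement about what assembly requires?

These peaks arise because α and β join γε in pairs, producing a ladder with masses M(n) = M(γε) + n[M(α) + M(β)]. Calculate n = 1, 2 and 3, including tags and versions that have shed ε.

The decisive question is whether each sample reaches n = 3. Earlier steps can tolerate a ligand that the last step does not, so shared dimers prove little. Provisionally expect AMP-PNP to end at two pairs, and ADP or ATPγS to allow three. A single analogue could therefore falsely imply a need for hydrolysis.

That pattern is not consistent across laboratories, so test it yourself. Incubate α, β and γε at 3:3:1 for an hour at 4 °C with 2 mM MgCl₂ and 2 mM ATP, ADP, ATPγS or AMP-PNP, alongside a nucleotide-free tube. Measure gently at fixed settings, retaining magnesium and nucleotide. Provided ATP shows the top rung, record each sample's largest complex and verify missing rings by gel filtration. If ADP supports three pairs, you can state that assembly does not require ATP hydrolysis.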